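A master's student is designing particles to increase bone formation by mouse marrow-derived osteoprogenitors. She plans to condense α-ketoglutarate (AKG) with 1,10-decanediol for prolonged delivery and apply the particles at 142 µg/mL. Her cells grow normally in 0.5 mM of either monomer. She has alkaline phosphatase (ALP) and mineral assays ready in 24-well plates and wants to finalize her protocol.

**Question 1. Does her monomer check justify the design?**

It does not. Dividing the dose in µg/mL by the repeat-unit mass gives the maximum diol concentration in mM, so 142/284 is 0.5 mM, which seems acceptable. However, bone precursors readily engulf AKG polyester particles, potentially raising internal exposure well above that average. Even at such doses, decanediol particles can suppress ALP, and they can worsen macrophage inflammation. Particles made with better-tolerated 1,8-octanediol promote differentiation with little effect on macrophages. Her most important change is to let tolerability determine the diol and use octanediol.

**Question 2. How should she make the replacement?**

She should stir a catalyst-free, equimolar melt of AKG and octanediol under vacuum at 120 °C for 36 hours, expecting about 11–12 kDa. She then precipitates it from dichloromethane into methanol.

For a more hydrophilic, more active version, she includes 6 kDa polyethylene glycol equal in mass to the AKG and precipitates from methanol into water. The proton NMR signal near 3.65 ppm measures incorporation. About 13% by weight is suitable, while too much makes the product water-soluble.

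Finally, she dissolves 50 mg in 1 mL of dichloromethane and emulsifies it into 10 mL of 2% polyvinyl alcohol. Homogenizing gives roughly 1 µm particles, and two minutes of probe sonication gives about a tenth of that diameter, usually with greater potency. She removes the solvent and washes them.

**Question 3. What would show that it works?**

She should titrate the sizes separately, centering on 60 µg per well for large particles and 20–30 µg for small ones, and calculate matching free octanediol using 256 as the divisor. Both ALP and mineralization must surpass untreated, diol-only and size-matched PLGA wells. She should also assay macrophage cytokines with and without lipopolysaccharide and measure AKG release directly. Support for the diol ranking is limited, and it may not extend to other cells or bulk implants.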